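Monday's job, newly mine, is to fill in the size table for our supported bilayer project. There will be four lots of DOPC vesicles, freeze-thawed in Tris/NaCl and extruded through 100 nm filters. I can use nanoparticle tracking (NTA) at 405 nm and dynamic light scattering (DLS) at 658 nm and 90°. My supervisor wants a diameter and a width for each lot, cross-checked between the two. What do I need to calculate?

My instinct is to give the NTA counts thin-shell intensity weights so that they resemble DLS. With these vesicles, though, that gains little on the means and usually worsens the match in width. Relative variance (RV, variance over mean squared) typically lands some 40% under the DLS polydispersity index (PDI), so I could label a polydisperse lot monodisperse. Leaving the counts alone cuts the average gap roughly in half.

Per lot, then, I need three 1 min DLS runs fitted by cumulants, followed by three 30 s videos. I'll drop short tracks because they inflate the width.

Turning each track straight into a diameter matches PDI less well than iterative maximum likelihood, so I'll use the latter. I start from a flat distribution and stop when chi-squared between measured and predicted mean squared displacement histograms moves by under 1%.

Agreement won't establish the true width, but a cross-check is what I was asked for. Each row will pair the unconverted number mean with the DLS diameter, and the unconverted RV with PDI.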